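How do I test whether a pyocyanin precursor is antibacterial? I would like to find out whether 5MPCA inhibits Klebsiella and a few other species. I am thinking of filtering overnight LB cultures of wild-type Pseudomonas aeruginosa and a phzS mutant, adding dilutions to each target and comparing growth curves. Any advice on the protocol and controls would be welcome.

You are counting on the phzS mutant to fill its supernatant with 5MPCA. That fails in at least one P. aeruginosa strain, where neither mutant nor parent has a substantial amount after a night in LB. You could end up dismissing a compound your targets hardly met.

1. Plan on using E. coli that constitutively expresses phzA-G, phzM and phzS with a frameshift at nucleotide T998. Its filtrate contains 5MPCA and kills at least one K. pneumoniae strain. Nobody should assume that simply omitting phzS does the same job.

2. Grow it overnight in LB at 30 °C under plasmid selection, and filter. The antibiotic comes along, so choose a resistant target or drop selection. Yield is said to fall without it, but the filtrate still inhibits.

3. Before any activity assay, do LC-MS at m/z 239.0815, since the picture isn't consistent from one lab to the next. Grow the mutant, its parent and the producer in your assay medium, and filter early and overnight samples. Don't settle for red colour.

4. Make empty-vector filtrate and confirm that each target grows in it. Some clinical K. pneumoniae isolates won't.

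5. Use producer filtrate at roughly half strength or above, because weaker dilutions don't inhibit, even with dithiothreitol. It is crude, and its 5MPCA concentration is unknown.

6. Add dithiothreitol to 5 mM. This boosts activity against at least one K. pneumoniae strain, probably by reducing 5MPCA. For other targets, keep it only if it strengthens inhibition in producer filtrate and not in the control.

7. Aerate the cultures, as the filtrate neither inhibits nor kills K. pneumoniae anaerobically. Sensitivity varies, so test every species directly.

If step 3 shows plenty of 5MPCA from your mutant, use it with a phzM mutant as the control for other secreted products. If not, run your curves with the E. coli filtrate in which you have confirmed it.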